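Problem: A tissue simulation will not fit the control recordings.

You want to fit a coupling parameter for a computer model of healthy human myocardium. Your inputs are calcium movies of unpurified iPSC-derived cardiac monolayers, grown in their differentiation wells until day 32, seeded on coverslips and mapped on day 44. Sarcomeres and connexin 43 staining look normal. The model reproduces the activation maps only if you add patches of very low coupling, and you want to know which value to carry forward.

Likely cause: The sheets were made too late. Unpurified cardiomyocytes dissociated beyond about day 20 often rebuild as weakly linked islands, even with 12 days of recovery and normal staining. Smoothing the maps or averaging the patches would write that defect into your healthy model.

Remedy: Set these fits aside and collect new inputs.

1. Replate a beating culture on days 12-18, using about 5 minutes of TrypLE at 37°C. Seed on Matrigel in RPMI/B27 with 10 µM Y-27632.
2. Leave it there until day 44, keeping undissociated wells alongside.
3. Require 1:1 capture and intact wavefronts at 60 and 100 bpm.
4. At 100 bpm, take calcium traces from two equal regions at least 10 mm apart along the wave's path. Align their first peaks and correlate them. Look for 0.8 or higher, calibrating against controls because noise lowers the score.
5. Compare velocity and maximum capture rate with the undissociated wells before refitting.

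The age limit rests on little evidence. Check your line by replating on days 14, 18 and 24 and mapping all on day 44.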